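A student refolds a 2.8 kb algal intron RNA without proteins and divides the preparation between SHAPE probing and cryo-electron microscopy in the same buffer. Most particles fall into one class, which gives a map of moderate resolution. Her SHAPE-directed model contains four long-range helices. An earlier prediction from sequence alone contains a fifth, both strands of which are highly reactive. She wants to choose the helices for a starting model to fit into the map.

**1. When can SHAPE restraints hide a real long-range pairing?**

They can do so when the pairing forms transiently or needs a protein, leaving its strands open or paired elsewhere in most refolded molecules. The folding program then penalizes the reactive nucleotides for pairing. Anyone searching for functional contacts should therefore also draw candidates from a fold without SHAPE and keep them despite reactive strands.

**2. Does that concern apply to her model?**

It does not. The map shows the majority conformation of the same preparation, in the same buffer, that she probed. The reactivities describe the very state she wants to build. A helix that forms only in the alga, or in a rare conformation, does not belong in this model.

**3. Which helices should she start with?**

She should use the SHAPE-directed structure with its four long-range helices and check their fit to the density as usual. High reactivity on both strands is good reason to omit the fifth. Leaving it out makes no claim about its role in cells.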